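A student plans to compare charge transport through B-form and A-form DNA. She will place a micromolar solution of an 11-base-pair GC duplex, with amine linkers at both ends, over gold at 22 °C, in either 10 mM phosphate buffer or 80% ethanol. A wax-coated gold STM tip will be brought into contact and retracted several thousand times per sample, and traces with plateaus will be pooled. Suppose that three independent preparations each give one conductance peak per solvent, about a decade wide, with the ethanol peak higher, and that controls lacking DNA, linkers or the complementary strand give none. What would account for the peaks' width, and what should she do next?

The width mainly reflects real variation among single-molecule junctions, and a decade is ordinary for this method. She should fit each preparation's peak on a logarithmic conductance axis and compare the centers between solvents, treating the three preparations as replicates. She should also use circular dichroism to confirm B-form in buffer and A-form in ethanol.

Each junction has a different amine-gold contact, electrode shape, molecular tilt and instantaneous base stacking. Conductance depends steeply on electronic coupling, so small structural differences produce severalfold changes. Thousands of traces locate the center precisely without narrowing that spread.

Could retraction strain the duplex enough to mislead her? Some strain is likely and adds to the width. However, plateaus select the part of the pull over which conductance changes little, while serious unstacking tends to drop the current and end them. Both samples also undergo the same pulling, so strain is unlikely to create a reproducible ordering. Together with the blank controls, the peaks support higher duplex junction conductance under A-form conditions.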